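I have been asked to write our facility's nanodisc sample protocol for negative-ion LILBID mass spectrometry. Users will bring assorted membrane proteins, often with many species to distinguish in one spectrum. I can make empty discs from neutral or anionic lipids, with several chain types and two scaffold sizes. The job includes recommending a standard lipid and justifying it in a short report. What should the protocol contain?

What users need most is a lipid that comes off, since whatever stays attached broadens their peaks. My instinct would be to avoid anionic, hydrogen-bonding headgroups, but that would exclude the best option. By peak width, phosphatidylglycerol (PG) leaves no more on the scaffold than phosphatidylcholine (PC) with matching chains. With dioleoyl chains, PG, PC and phosphatidylserine all leave around 20 per monomer on empty 12 nm discs. Dimyristoyl PG (DMPG) leaves about half what dimyristoyl PC does. Dropping to 8 nm removes a few more of either dimyristoyl lipid.

For quality control, I will first check empty discs for homogeneity by size exclusion, then bring them to 30–50 µM in 50 mM ammonium acetate, pH 6.8. I will increase laser energy until I see scaffold monomers with resolved adducts and use that setting throughout. Scaffold trimers or tetramers will flag a badly assembled batch.

Next I need full widths at half maximum on a mass axis, with bare scaffold as the baseline. The count is N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. That is a spread, so I will log centroid shifts for anyone wanting a mean.

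In the report, I can safely say that DMPG narrows peaks for empty discs and for proteorhodopsin. I can also write that longer or more unsaturated chains are likely to favor PG retention. Declaring that the scaffold holds lipids by their tails, or that charge repulsion expels DMPG, would turn conjecture into fact. Nor should I quote empty-disc counts for loaded discs.

Users must confirm activity and oligomeric state, since lipid can change assembly, as it does for E. coli MraY. Nearly equal masses may still call for isotope labeling or another scaffold. Anyone moving to positive ions or electrospray should first compare replicate empty DMPG and PC discs.

I will make DMPG the standard, keeping PC for proteins that need it or already give resolved peaks.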